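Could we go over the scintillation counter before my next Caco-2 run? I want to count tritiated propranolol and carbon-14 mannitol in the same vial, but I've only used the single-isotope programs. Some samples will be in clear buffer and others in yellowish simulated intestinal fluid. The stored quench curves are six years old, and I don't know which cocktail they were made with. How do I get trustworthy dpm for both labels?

Make fresh quench curves for both isotopes and use the dual-label dpm program. Quench pushes carbon-14 counts into the tritium window, so the old curves could badly bias your propranolol results.

- Prepare eight to ten vials per isotope, each with about 50,000 to 100,000 dpm of calibrated standard, using your own cocktail, vials and sample volume. Add increasing quencher to span your samples, and use the external standard quench index.
- Start with the counter's dual-label windows, typically 0 to 12 and 12 to 156 keV, with automatic window adjustment if available.
- Dose with roughly three to five times more tritium dpm than carbon-14 to keep the spillover correction modest.
- Use a cocktail that tolerates salts, for example 4 to 5 mL per 100 µL sample. Mix until clear, leave in the dark for an hour or more, and aim for 10,000 counts per window.

Before the run, spike both buffer and intestinal fluid with tritium alone, carbon-14 alone and both, alongside blanks. You want recovery within about 5%, with essentially no tritium reported in the carbon-14 vials.

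If only the yellow samples fail, colour quench is the likely cause. Use less sample or build separate curves with that fluid. High blanks that fall overnight indicate chemiluminescence, so just wait longer before counting.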